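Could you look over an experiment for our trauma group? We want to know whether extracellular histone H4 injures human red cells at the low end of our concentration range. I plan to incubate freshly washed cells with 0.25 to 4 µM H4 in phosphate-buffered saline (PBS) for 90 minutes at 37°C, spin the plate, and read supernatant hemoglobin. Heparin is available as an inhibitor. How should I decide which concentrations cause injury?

Add bovine serum albumin (BSA) wells, matched to H4 in molarity and buffer, beside your PBS, time-zero and full-lysis wells. Fresh human cells have reportedly lysed in PBS alone in an assay like yours, with the implication that BSA reduces this. Should H4 lower that background while doing its own damage, a low dose could equal PBS and be wrongly cleared.

If the baselines agree near time zero, subtract either. If PBS is higher, doses clearly above both are hemolytic, but hold off on the others. Repeat the plate with triplicates of an unrelated inert protein at those concentrations. Take the protein control as zero only if it brings background down as far as BSA does, because protection peculiar to albumin would make harmless doses look injurious.

Put heparin in a set of baseline wells as well as with H4, since it could shift background itself. If the inert protein disagrees with BSA, report both baselines, and count low-dose injury only where lysis rises with H4 concentration or heparin specifically reduces it.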